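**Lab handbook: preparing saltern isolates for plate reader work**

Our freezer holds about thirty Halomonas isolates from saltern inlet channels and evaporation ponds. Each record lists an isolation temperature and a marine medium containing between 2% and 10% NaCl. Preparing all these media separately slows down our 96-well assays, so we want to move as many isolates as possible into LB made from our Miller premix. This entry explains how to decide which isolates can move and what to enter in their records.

1. **Start every isolate in LB with 8% NaCl, even if its record lists low salt.** This step matters most. Salt requirements are often higher in LB, so copying the recorded concentration makes usable strains appear to need marine minerals. Expect 8% to suit most isolates. Each litre needs 10 g tryptone, 5 g yeast extract and 80 g total NaCl. Miller premix supplies 10 g NaCl, so add 70 g.
2. **Prepare 2% LB as the fallback.** Add 10 g NaCl per litre to the premix, because some isolates do better with less salt. Run both in parallel if space allows.
3. **Incubate at 28 °C or 37 °C.** Pick whichever is nearer the isolation temperature, so that temperature is less likely to cause failure.
4. **Preculture in each test medium and in the original medium.** The latter shows whether the stock is alive. Wait 14 days from frozen stock before scoring failure, since slow starts are common.
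5. **Start replicate curves at OD600 0.05.** Blank each medium and salt level separately, as backgrounds can differ. Read until stationary phase, usually two to six days. Growth rate is the slope of ln(OD600) against time over at least two hours of exponential growth.
6. **Choose using both rate and maximum OD600.** Similar rates can hide a higher final density, often at 8%. Test every isolate, because 16S relatedness is a poor guide.
7. **Confirm rescues by subculturing in the same medium.** This guards against growth on carried-over material. Record medium and NaCl together.
8. **Keep isolates in their original medium if they fail at recorded, 2% and 8% NaCl.** Enter a nutrient requirement only if adding that component restores growth.

Growth may be slower or thinner than in the original medium. Intermediate salt levels and magnesium might also work, but evidence is lacking, so test them directly if needed.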